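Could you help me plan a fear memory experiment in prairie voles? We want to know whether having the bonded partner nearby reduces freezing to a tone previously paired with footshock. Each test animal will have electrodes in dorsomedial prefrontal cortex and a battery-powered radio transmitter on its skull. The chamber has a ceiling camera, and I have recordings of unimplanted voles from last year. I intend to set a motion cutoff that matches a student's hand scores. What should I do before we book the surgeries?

First find out whether freezing can be scored in a vole wearing that transmitter. Even adult male mice can end up resting such a device on the floor or wall, nose down or head tilted, so that rest and freezing look alike. Your student would face the same ambiguity as the software, so their agreement would not validate the scores. Counting those bouts inflates freezing, and dropping them loses real freezing.

The evidence is qualitative and comes from mice. It establishes no safe weight or benefit of habituation, so you need your own pilot.

1. Weigh everything, including battery, connector, and cement. Choose the lightest, lowest, best-centered arrangement. Consider a counterbalanced tether with a commutator if you need activity aligned to freezing bouts.

2. Before committing the cohort, film a few habituated, unconditioned voles with and without the device for a full session. Add a side camera, since the ceiling view can hide propping. Compare locomotion, immobility, and propping time.

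3. If the device causes propping or raises immobility beyond daily variation, lighten or support it and repeat. Set your cutoff only when posture is normal.

4. After conditioning, confirm that immobility is low at baseline and rises with the tone. Report ambiguous time separately, and test the partner effect with it counted each way.

5. If ambiguity stays common, report freezing only from separate, device-free voles given the same protocol. Compare recordings during tones with baseline, giving up alignment to individual bouts.

6. Optionally, examine prefrontal 4 Hz episodes, without assuming that voles show them. Apply a zero-phase 2–6 Hz filter and take the Hilbert amplitude envelope. Mark times above its median plus one median absolute deviation, both calculated before the first tone. Confirm a distinct spectral peak and a rise in 2–6 Hz power divided by 1–100 Hz power during conditioned tones. Call these episodes a neural state. They are not a validated freezing measure, and using them to show prefrontal coding of freezing would be circular.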